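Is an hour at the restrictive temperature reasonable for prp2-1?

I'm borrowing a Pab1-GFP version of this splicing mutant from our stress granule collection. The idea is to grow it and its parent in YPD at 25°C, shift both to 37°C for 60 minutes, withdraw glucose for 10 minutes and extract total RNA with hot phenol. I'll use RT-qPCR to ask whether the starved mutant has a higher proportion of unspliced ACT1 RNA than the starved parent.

Yes, that is a reasonable design. I would be concerned if you were counting Pab1-GFP foci, since an hour at 37°C inhibits their appearance after 10 minutes of starvation even in wild type. But you are measuring splicing in total RNA, and hot phenol extraction doesn't require that RNA to have entered a granule. Heat and starvation can affect transcripts too, which your identically treated parent already controls for.

Harvest both strains quickly at matched densities and treat the RNA with DNase. Include reactions without reverse transcriptase, because leftover genomic DNA looks like unspliced transcript. Use one primer pair across an intron-exon boundary for the precursor and another within the second exon for total ACT1 RNA. Check their efficiencies, calculate the ratio of precursor to total, and compare the strains across independent cultures.

Go ahead with the full 60 minutes, and take a consistently higher ratio in prp2-1 as evidence of impaired splicing under those conditions.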